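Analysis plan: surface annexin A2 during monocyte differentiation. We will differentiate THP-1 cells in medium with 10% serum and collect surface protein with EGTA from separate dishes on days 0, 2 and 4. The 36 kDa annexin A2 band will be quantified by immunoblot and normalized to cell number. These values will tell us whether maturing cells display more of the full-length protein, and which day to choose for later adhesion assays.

Before quantifying, we will blot each stage's eluate beside post-elution lysate with a C-terminal antibody, since clipping could masquerade as reduced display. If a shorter band appears, that stage will receive 24 hours of no inhibitor, 30 µM chymostatin, 0.66 µM α2-antiplasmin, or both. We will score band position, sharpness and intensity in eluate and medium.

The combined arm is essential. On serum-grown HUV-EC-C endothelial cells, two protease activities yield nearly coincident fragments around 33 kDa, so either inhibitor alone leaves cleaved protein. Our own view is that one is plasmin and the other may arrive with the serum. After those cells are stripped with EGTA, 24 hours with both inhibitors in 2% serum keeps the surface protein almost entirely at 36 kDa, while increasing release and one fragment in the medium. Monocytes in richer serum could respond differently.

We will reject any treatment that leaves surface fragments or shifts release enough to distort the time course. The adhesion day will be chosen using the simplest treatment that passes at every stage.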